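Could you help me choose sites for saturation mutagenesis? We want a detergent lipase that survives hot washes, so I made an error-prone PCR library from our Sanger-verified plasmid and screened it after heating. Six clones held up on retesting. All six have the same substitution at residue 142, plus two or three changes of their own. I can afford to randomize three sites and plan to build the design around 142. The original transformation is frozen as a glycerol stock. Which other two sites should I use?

Before committing to residue 142, find out how common that substitution was before the screen. Sanger sequencing can miss template variants below roughly 15–20%, and an amplification or cloning bottleneck can let one take over a library. Its descendants gain different extra mutations, so they look like separate discoveries. You could spend much of your budget on a site that does nothing.

1. Plate some of the glycerol stock with only the plasmid's antibiotic. Pick about four colonies at random, without assaying them, and sequence the gene. This step matters most, and rereading the template cannot replace it.

2. Tabulate every change in these clones and your winners, counting identical winners once. Include silent changes, since one that always accompanies the substitution suggests a common ancestor.

3. Treat changes present in both groups as probable background. Estimate the starting frequency f from the random colonies. A neutral change appears in all six winners with probability f^6, or about 53% if f is 0.9. Finding the same residue in a heat-stable homolog would not settle the question.

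4. If the random colonies lack the substitution, sequence more before claiming enrichment. The chance of detecting it in n clones is 1 − (1 − f)^n, so four clones catch a variant at 50% frequency 94% of the time, but one at 20% only 59% of the time.

5. Rank the remaining mutations, favoring different substitutions that cluster in one region or make a similar chemical change.

6. Introduce each candidate, and the change at 142, separately into a clonally purified, verified parent. Compare their heat survival with that parent's in fresh cells. Retest candidates that fail alone together with the change at 142, because background mutations can still affect function.

Then randomize up to three sites with confirmed effects, including 142 only if these tests support it.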